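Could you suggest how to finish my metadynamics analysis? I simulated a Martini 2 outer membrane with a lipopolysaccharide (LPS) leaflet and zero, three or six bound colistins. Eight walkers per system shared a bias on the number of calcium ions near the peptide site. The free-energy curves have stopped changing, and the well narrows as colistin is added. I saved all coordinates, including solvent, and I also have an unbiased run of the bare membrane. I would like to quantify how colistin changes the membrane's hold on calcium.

A quick reading would say that colistin tightens calcium binding, and that could have the sign wrong. Drawing calcium out of Martini 2 LPS can freeze the nearby sugars, ions and water, and more peptide means less depletion is needed. Metadynamics drives the same depletion as umbrella sampling, so your curves may compare a frozen patch with a mobile one. Walkers can agree simply because they all froze.

1. Convert your coordinate to ξ = N/(πr²), with N a smoothly switched calcium count in a membrane-spanning cylinder. A radius near 1.2 nm covers a small aggregate. Count phosphates as well, since they tend to leave with the calcium.

2. Cut each walker into continuous segments of equal duration, each spanning a narrow range of ξ. Where ξ moves too quickly, add restrained runs. For every segment, map the time-averaged lateral densities of calcium, LPS core and headgroup water separately. Moving beads smear out, while frozen ones leave spots. Give water the most weight, because LPS is always sluggish.

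3. In the same segments, calculate each lipid A phosphate's fluctuation, RMSF = √⟨|x − ⟨x⟩|²⟩, and plot the mean against ξ for each loading.

4. Using your unbiased bare membrane as the baseline, find where RMSF falls and the maps sharpen. Compare early and late segments to learn when this develops.

5. Now rebuild the curves with frozen ranges shaded. Fit F = k(ξ − ξ₀)² + c near each minimum, where ξ₀ is the preferred density and lower k means easier displacement.

6. Draw conclusions about displacement only where all three systems are mobile. This is a precaution, not a validated correction. If there is no shared range, or k rises in step with freezing, state that the effects cannot be separated.

7. Test the direction atomistically, with and without colistin, applying the same checks.

The evidence for this behavior is narrow, and it is only a suspected artifact, since polymyxins also order real LPS.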